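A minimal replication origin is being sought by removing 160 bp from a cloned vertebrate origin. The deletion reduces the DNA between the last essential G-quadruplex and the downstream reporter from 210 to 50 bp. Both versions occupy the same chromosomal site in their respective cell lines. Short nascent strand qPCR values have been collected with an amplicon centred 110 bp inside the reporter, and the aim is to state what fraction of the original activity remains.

Simply dividing the two values could overstate the remaining activity, and might hide a loss of about half.

Nascent strands cover positions near an origin unequally, despite their length. Thus signal S = a × p(d), where a is strength and p is the peak's shape at distance d downstream of the last essential motif's 3′ end. The existing measurements give

S(short)/S(full) = [a(short)/a(full)] × [p(160)/p(320)].

The unwanted term disappears when the distances are equal. Since d is the intervening length L plus the offset into the reporter, a common distance D requires an offset of D − L. For D = 320, keep the full origin's midpoint at 110 bp and move the short origin's to 270 bp, within about 20 bp.

Calibrate each pair on its line's genomic DNA, normalise per copy to a strong endogenous origin, and check background 5 kb away.

The derivation assumes that p is unchanged. Test this at several distances in at least two clones each, and avoid single-point ranking if the peak moves or widens. The twofold scale rests on little evidence and is no correction factor.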